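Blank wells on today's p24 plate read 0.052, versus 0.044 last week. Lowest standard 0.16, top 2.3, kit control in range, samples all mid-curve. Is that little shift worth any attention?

No, that shift is ordinary plate-to-plate variation. A difference of 0.008 can come from slightly different washing, room temperature or substrate development time. Your lowest standard is still about three times the blank, the kit control is in range, and the samples sit mid-curve, where such a small change in background has a negligible effect.

Use today's blank and standard curve as usual and keep the results. I'd only look into it if the blanks climbed steadily over several runs or passed the kit's stated limit, in which case fresh wash buffer and a check that the substrate is still colourless would be the first steps.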